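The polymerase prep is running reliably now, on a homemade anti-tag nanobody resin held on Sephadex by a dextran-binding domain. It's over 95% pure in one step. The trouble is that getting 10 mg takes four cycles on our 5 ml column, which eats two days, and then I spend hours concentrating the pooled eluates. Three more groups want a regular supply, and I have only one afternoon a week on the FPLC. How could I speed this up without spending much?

I'd make much more resin and run one batch purification off the FPLC. You're recovering only about 0.5 mg per ml of bed, so 25 ml should give 10 mg in one pass, and Sephadex and homemade nanobody are cheap.

Mix the resin gently with clarified lysate for an hour at 4 °C, pour it into a wide gravity column, and wash with about ten bed volumes. Elute as usual, pausing for ten minutes between fractions. Avoid stir bars, which break the beads.

To replace the concentrating, load the eluate onto a 1 ml heparin or ion exchange column at about 50 to 100 mM salt and neutral to slightly basic pH. A step to 0.5 to 1 M salt should return it in 2 to 3 ml, ready to dialyse into 50% glycerol storage buffer, which shrinks it further. A peristaltic pump will do.

The low capacity is also worth fixing, and these are the likely causes, in order:

- The beads hold little nanobody even when full. Anchoring through a dextran-binding domain can saturate at a low density, and small pores make this worse. G-25 and G-50 largely exclude the nanobody fusion, and even G-100 admits a large polymerase poorly, so mostly the bead surface is working. Couple purified nanobody to NHS-activated 4% agarose at 2 to 3 mg/ml. Random coupling blocks some binding sites, but the extra nanobody per ml can more than make up for that. The gain depends on the beads, so overload 1 ml of each resin and compare yields before switching.
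- The resin is underloaded or shedding nanobody. Load more, and couple it covalently if capacity falls with each cycle.
- Elution is incomplete. Try a longer incubation or more eluting agent.

To tell these apart, boil 20 µl of beads before loading, after loading and after elution, and run them on a gel. Polymerase remaining afterwards means poor elution. If there is little nanobody, offer more, and if that doesn't help, the beads are already saturated, so try the agarose. Plenty of nanobody with little polymerase points to poor access.

Once it works, make one large, activity-tested lot every few months and hand out aliquots, keeping the reserve at −80 °C.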